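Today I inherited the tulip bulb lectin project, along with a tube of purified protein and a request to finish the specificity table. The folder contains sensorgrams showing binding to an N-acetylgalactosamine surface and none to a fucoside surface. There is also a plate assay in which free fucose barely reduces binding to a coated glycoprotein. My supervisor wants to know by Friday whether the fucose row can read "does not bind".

What would those assays have missed? The chip's fucose is linked through its anomeric carbon, so it cannot enter a pocket enclosing that position. The plate only watches sites that hold the glycoprotein. One separate pocket could thus hide from both while binding fucose as well as the main site binds its ligand. I don't know how likely that is, so I need a direct measurement.

I'll book the titration calorimeter and run both free sugars, dissolved in the protein's dialysis buffer. I'll try 50 µM lectin with twenty 2 µL injections of 40 mM sugar, subtract buffer blanks, and adjust until the final concentration is several times Kd. Weak binding won't define stoichiometry, so I'll fix several plausible values and see whether Kd changes. A flat trace gets repeated at a second temperature.

If fucose binds much better than its inhibition implies, I'll see whether that persists with N-acetylgalactosamine saturating cell and syringe.

For now, my entry will say that tethered fucose was not bound, competition was poor, and solution affinity is undetermined.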